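Imaging fluorescent cargo in yeast is meant to reveal whether a mutation impairs transport into peroxisomes. However, about a tenth of the usual amount of the carrier Pex7 suffices for normal delivery. With so much in reserve, a faulty system still delivers, and the mutant passes.

Immunisation can test whether a gene limits the dominance of one B cell population. If the antigen is thickly studded with one chemical group, cells binding that group already dominate almost completely, and deleting the gene adds little. Each assay operates on the flat top of its response curve.

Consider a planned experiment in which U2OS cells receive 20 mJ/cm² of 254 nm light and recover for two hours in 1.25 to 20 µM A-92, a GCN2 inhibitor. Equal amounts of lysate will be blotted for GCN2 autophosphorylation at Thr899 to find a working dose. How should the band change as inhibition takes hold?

The design assumes that signal and activity fall together, but on a plateau activity falls first. Inhibition here corresponds to the mutations, and Thr899 to cargo delivery or B cell dominance. The resemblance is one of pattern, since it is only a hypothesis that residual activity sustains self-phosphorylation. The band may hardly change, making the drug look weak.

In this system, roughly 5 µM A-92 can prevent phosphorylation of the substrate eIF2α with Thr899 nearly intact, while 20 µM can raise phospho-eIF2α without irradiation. Laboratories do not all agree, so verify this locally. Run twofold steps and vehicle both with and without UVC, and calculate phospho-Ser51 over total eIF2α. Select the lowest dose that returns irradiated cells to the unstressed vehicle ratio without pushing unirradiated cells above it.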